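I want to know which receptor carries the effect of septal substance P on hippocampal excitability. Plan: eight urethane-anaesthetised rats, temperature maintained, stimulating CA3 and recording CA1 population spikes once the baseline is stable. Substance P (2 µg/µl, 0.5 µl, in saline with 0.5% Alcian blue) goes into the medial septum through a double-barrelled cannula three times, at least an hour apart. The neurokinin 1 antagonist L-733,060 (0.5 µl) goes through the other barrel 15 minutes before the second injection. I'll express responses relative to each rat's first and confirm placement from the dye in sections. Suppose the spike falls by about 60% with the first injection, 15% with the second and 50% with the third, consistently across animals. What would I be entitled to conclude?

Your three responses normalise to 100%, 25% and 83%. Desensitisation or injection damage could weaken later responses, but a steady decline predicts a spike reduction of about 55% on the second trial, against your 15%. Cumulative loss therefore explains roughly 5 of the 45 missing points and cannot explain the rebound. That recovery, at least 75 minutes after the antagonist, is plausible for clearance of a small local dose.

Selectivity also deserves a look. Each injection delivers roughly 0.7 nmol of substance P at 1.5 mM, enough to reach other tachykinin receptors near the tip. Yet the antagonist removes about three quarters of the expected effect, so they are unlikely to dominate. A concentrated antagonist could instead depress septal neurons nonspecifically. You haven't given its concentration, but a steady spike during the 15-minute pretreatment would be reassuring, and the weakly active enantiomer L-733,061 in the same vehicle would test this directly.

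With placements confirmed, you can conclude that septal substance P suppresses the CA1 population spike largely through neurokinin 1 receptors in or near the medial septum, under urethane, and that the block is mostly reversible. The residual 15% needn't imply a second receptor, since blockade may be incomplete.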